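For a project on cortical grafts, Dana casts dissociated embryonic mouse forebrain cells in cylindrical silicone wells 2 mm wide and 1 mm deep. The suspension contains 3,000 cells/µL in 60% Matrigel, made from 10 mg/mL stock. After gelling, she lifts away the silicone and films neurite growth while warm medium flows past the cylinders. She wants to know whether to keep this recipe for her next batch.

**When can generous Matrigel backfire?**

In small cortical cavities crowded with fetal cells, it can cause variable grafts that meet the host poorly. About 1:4 Matrigel to medium often suffices there, though findings are limited and mixed, so titrate locally.

**Does that concern apply to Dana?**

It does not. Once the silicone is removed, her cylinders stand unsupported in flowing medium, with no host to join.

**What should she do?**

She should keep her recipe, which gives 0.6 × 10 = 6 mg/mL, above the usual 3-4 mg/mL minimum, and confirm that the cylinders hold their shape.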